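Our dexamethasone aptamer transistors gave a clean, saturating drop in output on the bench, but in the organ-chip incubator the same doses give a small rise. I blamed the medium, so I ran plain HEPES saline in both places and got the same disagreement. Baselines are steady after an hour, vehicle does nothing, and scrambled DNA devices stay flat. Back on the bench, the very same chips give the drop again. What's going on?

My best bet is temperature changing how the aptamer folds. Your controls point to real binding, and the recovery rules out damage. I'd consider these causes in order:

1. Warming shifts the free aptamer's shape, so binding may compact the DNA layer at one temperature and extend it at another, reversing the capacitance change and your signal. In between, it may bind with no signal at all.
2. CO2 acidifies even HEPES saline, which can change surface charge and aptamer conformation. Measure pH immediately on removal, and add about 25 mM bicarbonate in place of some NaCl for 5% CO2.
3. The operating point may differ, particularly if the incubator has its own reference electrode or electronics. Record transfer curves in both places, then bias where the slope is steep and has the same sign.

Take the transfer curves first, as they need only minutes. Then, with the same electronics and reference, dose one chip on the bench at 37 °C and another at room temperature in saline adjusted to the incubator pH. Whichever flips identifies the cause. If neither does, combine the two conditions.

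If it's temperature, titrate at 21, 25, 30, 35 and 37 °C, each against its own blank, to locate the null. The mechanism isn't certain, so check by non-faradaic impedance that the capacitance change reverses too.

A reproducible, dose-dependent rise is usable if you calibrate in medium inside the incubator, ideally as a gate voltage shift, and hold the temperature clear of the null. If it's too small, try a longer stem or another aptamer, or run the effluent over a sensor outside, held at your bench temperature and controlled pH.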